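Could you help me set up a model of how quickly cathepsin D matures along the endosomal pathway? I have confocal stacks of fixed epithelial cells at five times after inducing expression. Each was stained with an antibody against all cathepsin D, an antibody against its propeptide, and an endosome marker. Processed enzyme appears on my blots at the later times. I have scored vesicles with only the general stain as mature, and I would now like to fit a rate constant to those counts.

A rate fitted now could describe how quickly the propeptide becomes hidden, with little bearing on how quickly it is removed. Folding or a binding partner can conceal an epitope inside endosomes. Your blots denature the protein, so they cannot tell you whether this happens.

Before fitting, find cells that contain precursor but show no processed band on a reducing blot. Your earliest time might qualify, provided the protein has already reached endosomes. Inhibitor treatment qualifies only if the blot agrees.

Stain and image these alongside your later samples, using three or more independent cultures. For each antibody, measure cytoplasmic punctateness (100 × standard deviation / mean intensity in summed stacks) and three-dimensional Pearson correlation with the endosome marker.

If the gap between antibodies persists without detectable processing, your counts cannot supply a maturation rate. Leave the form in those vesicles unassigned, and obtain the time course by blotting isolated endosomes. If the gap arises only with processing, confirm the assignment on such a blot and then fit your model.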